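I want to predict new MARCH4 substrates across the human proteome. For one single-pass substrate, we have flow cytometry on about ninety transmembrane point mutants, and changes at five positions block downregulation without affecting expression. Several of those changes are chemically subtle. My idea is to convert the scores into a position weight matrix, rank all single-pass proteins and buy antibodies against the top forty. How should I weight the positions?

Hold off on the matrix until you know that there is a transmembrane motif to search for. Your scores show which substitutions the ligase cannot tolerate. Even subtle ones can obstruct it when a featureless helix would serve perfectly well, and a matrix would then reward resemblance to residues that are not needed.

1. Build the substrate with its complete hydrophobic segment changed to the same number of valines. Retain the anchoring residues at the edges, often tryptophans, along with the juxtamembrane regions and cytoplasmic lysines. Proceed only if it assembles and shows comparable surface expression.

2. Collect geometric mean fluorescence with MARCH4 (P), without it (M) and from substrate-negative cells (B). Compute 1 − (log P − log B)/(log M − log B) for this construct, wild type and a resistant tail truncation. Zero means no downregulation, and one means loss to background.

3. Let that result decide the search. If the construct behaves like wild type, drop the proposed matrix, since the replaced side chains are dispensable. A polyleucine version can test any native valines. If it resists, particularly while another ligase still removes it, a sequence requirement is credible.

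4. Whatever the outcome, mutate several residues on both sides of the membrane. Your search window may be missing the relevant feature.

5. Choose transmembrane positions using only nonpolar and weakly polar changes. Favor those where almost every change hurts and where positions three, four and seven away also matter. Discount residue-dependent hits spread around the helix.

6. For a resistant scaffold, reinstate the favored residues and measure recovery. One residue may restore only a small fraction of the response.

Weight only the positions that survive these checks. Rules drawn from one substrate with overexpressed ligase may not generalize, so try a few predictions before buying forty antibodies.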